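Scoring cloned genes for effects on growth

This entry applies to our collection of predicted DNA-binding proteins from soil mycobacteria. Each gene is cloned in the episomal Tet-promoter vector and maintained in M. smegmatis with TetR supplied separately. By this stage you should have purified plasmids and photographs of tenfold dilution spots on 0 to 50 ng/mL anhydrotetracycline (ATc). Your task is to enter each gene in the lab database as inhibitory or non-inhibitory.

1. Electroporate every plasmid, in equal amounts, into one batch of TetR-free cells. Spots alone can miss inhibitors because repression may persist, even with extra ATc or reduced TetR.
2. Include empty vector, a known inhibitor and no DNA to establish the baseline, a positive result and the background.
3. Transform TetR cells with the same preparations, omitting ATc. Normal yields exclude faulty DNA.
4. Plate dilutions selectively and divide colonies per microgram by the same host's empty-vector value, which corrects for competence.
5. Repeat independently, starting with a cutoff of 0.01. Inhibitors generally drop a thousandfold or more, but others can drop tenfold. Support for this cutoff is limited, so adjust it to your scatter.
6. Enter "inhibitory" if either assay is reproducibly positive, and record which. Absent colonies could mean death or arrest.
7. Enter "non-inhibitory at the expression achieved" only when induction is negative and TetR-free cells transform and grow normally. Sequence their promoter and insert to exclude mutations, and blot important negatives as tagged proteins against a known inhibitor, since protein may remain scarce.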